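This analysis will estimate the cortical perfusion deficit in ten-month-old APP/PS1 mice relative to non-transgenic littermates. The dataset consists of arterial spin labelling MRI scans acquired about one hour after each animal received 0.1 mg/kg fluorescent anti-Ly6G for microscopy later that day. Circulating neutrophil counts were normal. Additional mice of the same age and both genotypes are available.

**Rationale.** Normal counts and uniform dosing do not guarantee an unbiased comparison. Labelling doses can improve perfusion in amyloid mice without changing it in wild-types, probably through reduced neutrophil adhesion. Our scans may therefore reflect partial rescue. Because support is sparse and findings vary across laboratories, we will measure the effect ourselves.

**Calibration.** Antibody-naive mice of each genotype will be randomised to our labelling dose or an isotype control. Identical regions will be scanned before injection and through the one-hour time point. We will test the genotype-by-treatment interaction on the change in log perfusion.

**Primary estimate.** The genotype difference before injection will be reported as the model's deficit.

**Existing scans.** Their fractional deficit, d, will be adjusted to 1 − (1 − d)(1 + w)/(1 + a), where a and w are the drift-corrected fractional rises in transgenics and littermates. We will bootstrap animals in both cohorts for an interval and check agreement with the primary estimate.

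**Fallback.** Without calibration, d will be reported unadjusted as the deficit after anti-Ly6G and a probable underestimate.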